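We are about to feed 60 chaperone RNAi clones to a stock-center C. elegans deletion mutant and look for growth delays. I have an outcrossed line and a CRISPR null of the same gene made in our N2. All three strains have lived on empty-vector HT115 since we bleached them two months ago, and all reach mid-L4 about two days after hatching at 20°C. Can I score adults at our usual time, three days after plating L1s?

Yes, your usual time is appropriate. A standard schedule becomes risky when a mutant has been judged healthy only on OP50 and first meets HT115 in the screen. The new food can expose a background mutation that survived outcrossing, and traces of OP50 can conceal it during a quick pilot. Your strains were bleached and already live on the screening host, where both alleles keep pace with N2. No such delay is present, so you can start.

1. Seed the RNAi clones on your normal induction plates, along with empty vector and a positive control for knockdown.
2. Add synchronized L1s of the outcrossed line and N2 to replicate plates, and keep them at 20°C.
3. At three days, record the fraction that are adults, with the clone labels hidden from the scorer.
4. Compare each clone with empty vector within the same genotype, then ask whether its effect is larger in the mutant.
5. Repeat the promising clones, verify their inserts, and confirm them in the CRISPR null.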